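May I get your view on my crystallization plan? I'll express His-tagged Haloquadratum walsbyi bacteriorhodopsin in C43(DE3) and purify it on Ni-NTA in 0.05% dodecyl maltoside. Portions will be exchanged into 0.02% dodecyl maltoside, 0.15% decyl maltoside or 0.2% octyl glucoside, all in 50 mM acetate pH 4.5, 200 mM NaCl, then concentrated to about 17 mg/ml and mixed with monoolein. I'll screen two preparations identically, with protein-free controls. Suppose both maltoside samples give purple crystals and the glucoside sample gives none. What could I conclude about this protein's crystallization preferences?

Let's follow the protein through each tube and ask what keeps its hydrophobic surface covered. We can write each detergent beside its approximate critical micelle concentration. Dodecyl maltoside at 0.02% is about twice its threshold of 0.009%, and decyl maltoside at 0.15% is comfortably above 0.09%. Octyl glucoside needs roughly 0.6%, so our 0.2% is only about a third of what is required. Adding 200 mM NaCl lowers that threshold modestly, nowhere near threefold.

As we exchange into that buffer, we strip away the protein's detergent belt without supplying a stable replacement. We should expect aggregation, losses on the column or concentrator, and possibly bleaching. Concentrating will not reliably rescue it, because free glucoside monomers pass through the membrane. If the sample stays soluble, residual dodecyl maltoside or native lipid may be responsible, so it still would not be a clean glucoside comparison. Monoolein supplies a bilayer afterwards, but we cannot count on it to recover aggregated protein.

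The concentrator also does something to the other samples, because it can retain maltoside micelles along with the protein. Enough detergent disrupts the cubic phase, so we should check that each mixture is clear and non-birefringent. Purple crystals would show that any accumulation was tolerable, however. The acetate buffer, salt and tag are shared by all three samples and are unlikely to explain the split, while protein-free controls cannot reveal protein aggregation.

We could conclude that this protein crystallizes from either maltoside under these conditions, but we could not infer a preference over octyl glucoside. That sample most likely failed before crystallization because it had too little detergent. We should repeat it at about 1% octyl glucoside throughout the exchange, then confirm a single size-exclusion peak and a retained ratio of visible to 280 nm absorbance before mixing with monoolein.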